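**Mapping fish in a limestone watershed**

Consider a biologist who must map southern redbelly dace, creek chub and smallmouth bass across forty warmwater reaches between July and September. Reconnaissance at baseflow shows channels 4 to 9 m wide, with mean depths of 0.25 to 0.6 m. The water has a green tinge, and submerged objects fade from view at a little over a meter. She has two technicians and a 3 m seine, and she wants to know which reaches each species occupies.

Reduced clarity makes fish harder to detect with a seine as well as through a mask. Choosing the net because the water is slightly hazy therefore keeps the penalty and may give up the better method. For minnows and bass that swim in the open, snorkeling often yields two to three times as many detections, although sometimes the two are even, and it can retain the lead near 1 m visibility. Depth up to about 0.4 m improves snorkeling alone, while fast current hinders both. Mobile fish may dodge a net yet stay in sight, but that explanation is untested.

The biologist should first measure horizontal visibility underwater. Wherever it exceeds 1 m and her crew can identify the targets by sight, she should snorkel.

Each reach should be 100 to 200 m long and searched in good daylight. One or two observers, in lanes according to width, advance upstream at about 2 m per minute through all wadeable habitat. In patches too shallow for a mask, they walk slowly and scan the bed. Every reach gets at least two visits that season, with clarity, depth, velocity and temperature recorded each time.

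To check untested species, she should use both methods at some reaches, snorkeling before the seine disturbs them. She then fits an occupancy model with detection probability p:

logit(p) = species + method + clarity + depth + depth² + velocity + temperature + method × (species + clarity + depth)

The chance of missing an occupied reach in k independent visits is (1 − p)^k. For illustration, two visits miss 9% when p is 0.7 and 49% when p is 0.3. She should calculate this for each method under her conditions, inspect the uncertainty intervals, and add visits or another method where misses remain likely.

Capture is still needed below 1 m visibility, in very shallow reaches, or for specimens. The advantage may vanish for cryptic, bottom-dwelling or cover-bound fishes. The evidence covers few species and does not rank snorkeling against larger seines or electrofishing.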